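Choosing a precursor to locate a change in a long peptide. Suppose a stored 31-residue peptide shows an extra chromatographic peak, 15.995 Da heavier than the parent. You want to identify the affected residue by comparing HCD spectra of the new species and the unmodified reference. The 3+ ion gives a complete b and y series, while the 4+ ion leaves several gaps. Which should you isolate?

Coverage can mislead when you are locating a D-residue, which changes no masses. In liraglutide, 4+ reveals central D sites through fragment intensities while 3+ does not, despite complete coverage. That task calls for choosing the charge with a known epimer.

Your species has gained the mass of an oxygen atom, so every fragment containing the modified residue shifts by 15.995 Da. Follow the b and y series to where the shift begins. Gaps would only blur that boundary, so isolate 3+ for its complete coverage.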